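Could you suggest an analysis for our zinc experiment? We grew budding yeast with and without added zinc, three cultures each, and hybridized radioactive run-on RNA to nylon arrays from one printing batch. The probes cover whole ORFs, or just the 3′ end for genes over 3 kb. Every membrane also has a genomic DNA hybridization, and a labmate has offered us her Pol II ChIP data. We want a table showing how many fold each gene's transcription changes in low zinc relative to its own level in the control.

Most people would divide by genomic DNA, normalize, and take each gene's ratio between conditions. That is the right plan for your experiment.

Run-on data need more work when the aim is to compare one gene's rate with another's. Even after division by genomic DNA, the signal falls with ORF length more steeply than Pol II ChIP signal does, so short genes rank too high. For that purpose, you would subtract the difference between the two assays' length curves within each probe design.

Your table, however, compares each gene with itself. Its length and probe are identical in both media, so a constant bias factor b cancels: (b × low-zinc rate)/(b × control rate) is the true fold change. You can proceed as usual.

1. Subtract local background, and flag spots that are saturated or too faint to measure.
2. Divide each run-on value by the genomic DNA value for that spot on the same membrane.
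3. Normalize the six samples to a common scale. Median scaling is suitable if most genes are unchanged, although it will hide any genome-wide shift in transcription.
4. Take log2 values and confirm that the replicate cultures agree.
5. For each gene, calculate d = mean log2 signal in low zinc − mean log2 signal in the control. The fold change is 2^d.
6. Test the differences with a moderated t-test, and adjust the p-values to control the false discovery rate.
7. Report each fold change with its confidence interval and adjusted p-value.

Genes on either side of 3 kb can share the table, because the probe effect cancels within each ratio too. If your probes are double-stranded, note that the values include any antisense transcription. You do not need your labmate's ChIP data for this question.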